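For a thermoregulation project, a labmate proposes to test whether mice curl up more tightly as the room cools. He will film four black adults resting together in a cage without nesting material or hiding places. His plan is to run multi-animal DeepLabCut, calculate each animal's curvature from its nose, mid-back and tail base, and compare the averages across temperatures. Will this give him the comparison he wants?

Huddling makes that tracker drop keypoints, so his averages could overrepresent mice lying apart. He should hand-label held-out huddles and calculate correct points divided by all true points, including those left unpredicted.

If omissions dominate, he should fix identity swaps, add colored identity dots to the video, and train a single-animal EfficientNet_b0 project on it, naming each mouse's landmarks separately. This recovers more correct points but sometimes misplaces more, which would distort curvature. He should switch if it scores better on those same huddles with tolerable misplacement.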